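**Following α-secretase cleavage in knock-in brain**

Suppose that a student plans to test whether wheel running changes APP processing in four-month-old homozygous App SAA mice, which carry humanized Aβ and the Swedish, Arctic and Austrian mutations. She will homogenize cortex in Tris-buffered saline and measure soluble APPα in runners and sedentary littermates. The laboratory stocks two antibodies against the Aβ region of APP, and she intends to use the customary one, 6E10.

Her choice is correct. Antibody selection in these mice does hold a surprise when the analyte is Aβ40 or Aβ42. In brain from four-month-old homozygotes, the MSD V-PLEX 4G8 kit is more sensitive than the 6E10 kit, although the Arctic mutation falls inside the 4G8 epitope.

Soluble APPα, however, ends at residue 16 of the Aβ region, where α-secretase cuts. It contains the 6E10 epitope and stops short of residues 17 to 24, which 4G8 recognizes. Whatever gives the 4G8 kit its advantage with Aβ, that antibody has nothing to bind on this fragment.

The usual procedure therefore applies. Homogenize with protease inhibitors, spin at 100,000 g for one hour at 4°C, and keep the supernatant. The spin removes membrane-bound full-length APP, which 6E10 would also recognize. Load equal amounts of protein from runners and controls on the same gel, blot, and normalize the band near 100 kDa to total protein. Soluble APPβ ends before the Aβ region and will not contribute. The student should proceed with 6E10.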